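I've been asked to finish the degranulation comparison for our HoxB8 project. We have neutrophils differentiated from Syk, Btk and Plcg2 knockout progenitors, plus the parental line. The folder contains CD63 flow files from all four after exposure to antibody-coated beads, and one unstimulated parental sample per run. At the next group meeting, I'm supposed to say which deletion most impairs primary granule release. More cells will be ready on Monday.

These files tell me how much CD63 is on the surface, but my claim will be about granule contents leaving the cell. Since CD63 also rides on other vesicles, a line that releases no myeloperoxidase (MPO) above background might still look about half responsive. A uniform error would preserve the order, but this one depends on the pathway. I need supernatants.

I also need resting samples of the knockouts. Losing these proteins can lower CD63 before any stimulus arrives. If parental cells went from 1 to 5 and a knockout from 0.5 to 4.5, their rises would be identical, yet the parental baseline would give me 12.5 percent inhibition.

On Monday I'll pilot the beads, since the MPO window may be only twofold, and choose replication from the variability. Then I'll plate equal numbers of each line with and without beads for the same duration. I'll chill the plate, spin it, and freeze the supernatants at −80°C with protease inhibitors. For the MPO ELISA, I'll begin near 1:40 and confirm that readings fall among the standards.

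The pellets get viability dye, Ly6G and CD63 antibodies without permeabilization. I'll keep both intensity and percent positive. Any condition with substantial death is out, as leaked MPO would look like secretion.

Within each run, separately for each readout, percent inhibition is 100 × [1 − (knockout with beads − knockout without) / (parental with beads − parental without)]. Mean MPO inhibition over at least three independent runs sets the order, with indistinguishable lines tied.

Next to that I'll show CD63 inhibition, resting CD63 relative to parental, and each line's own fold rise. Shifted baselines will call for a permeabilized stain of total CD63. I should measure bead uptake too, since these deletions could impair engulfment.

The mismatch is thinly documented, so I can't simply rescale the old files. If my readouts diverge, I'll follow MPO and confirm with elastase.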